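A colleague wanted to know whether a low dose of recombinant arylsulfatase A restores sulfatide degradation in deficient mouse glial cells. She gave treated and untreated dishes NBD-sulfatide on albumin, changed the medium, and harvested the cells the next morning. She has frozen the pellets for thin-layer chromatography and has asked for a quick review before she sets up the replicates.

The pellets will underestimate any rescue. Most labeled breakdown products pass into the overnight medium, which was not saved. Albumin also supplies relatively little substrate, a real handicap when enzyme activity is low.

For the replicates, she should use the DNA transfection reagent FuGENE HD. It probably packages negatively charged sulfatide into positive complexes that bind cells, and uptake can be three- to fourfold higher. Each subconfluent 35 mm dish needs 5 nmol NBD-sulfatide dissolved in 1.5 µL methanol, then mixed with 1.5 µL reagent and added to medium lacking phenol red. A 6-hour incubation at 37 °C is followed by washing and an 18-hour chase.

She should apply the chase medium to conditioned C18, wash with 4 mM hydrochloric acid, and elute with equal parts chloroform and methanol. The dried, redissolved lipids can then be resolved against NBD standards in chloroform/methanol/acetic acid (190:9:1) and scanned.

Support for the uptake advantage is narrow, so a few albumin dishes should stay in for comparing survival and loading per milligram of protein.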